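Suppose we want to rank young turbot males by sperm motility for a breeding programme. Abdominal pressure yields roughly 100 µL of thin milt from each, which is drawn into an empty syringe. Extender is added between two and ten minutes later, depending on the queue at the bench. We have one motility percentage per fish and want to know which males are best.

A ranking of these scores could mistake handling delay for male quality. Pressure expels urine with milt, and urine can activate sperm prematurely. Each score therefore reflects original motility minus damage accumulated before dilution. Since the urine is hard to eliminate, eliminate the wait by drawing everything into a syringe already holding four expected volumes of suitable extender, here 400 µL. Measurement can follow, because milt volume equals total minus preload. The evidence comes from sole, so try both collections on each turbot, alternating their order, and compare fresh and stored motility.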